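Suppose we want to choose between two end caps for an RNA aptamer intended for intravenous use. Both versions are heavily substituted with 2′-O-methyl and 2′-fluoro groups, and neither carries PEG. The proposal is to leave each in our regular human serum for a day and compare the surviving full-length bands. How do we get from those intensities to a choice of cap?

Begin with what removes the band. Serum nucleases cut even heavily modified RNA. If loss is approximately first order, the intact fraction, relative to time zero, is

f(t) = exp(−kt), and the half-life is ln(2)/k.

The rate k rises with nuclease activity, so it belongs to the molecule and the serum together. For this chemistry, half-lives differ more than tenfold between mild and reactive human sera. The design follows from there.

1. **Vary the serum.** One serum gives only one of a molecule's possible rates. Use the regular serum and at least three separate human sera, handled identically without heat inactivation, in duplicate at 37 °C.

2. **Spread the sampling times.** When kt is small, both bands stay strong, and a day in mild serum can conceal a severalfold difference between caps. When kt is large, both vanish. Measure f on a denaturing gel at 0 and 15 minutes and at 1, 4 and 24 hours.

3. **Estimate each half-life.** Fit ln f against time for the measurable bands, and take k as minus the slope. Where more than half survives the day, write "longer than 24 hours". Two such bounds cannot rank the caps.

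4. **Add a common reference.** A large k alone cannot distinguish a fragile candidate from a harsh serum. Pegaptanib's non-PEGylated oligonucleotide shows whether a similar molecule also decays quickly there. Since that drug is injected into the eye, outlasting it does not qualify either cap for intravenous use.

5. **Compare within sera.** If half-lives differ severalfold across the panel, first try keeping it, reporting each serum and checking whether the ranking holds. If they agree, the regular serum will do for routine tests.

6. **Confirm rapid loss before redesigning.** If a serum's reactivity comes from its donor, it should recur in a fresh draw, so retest fresh samples, including that person's where possible.

Choose a cap on stability grounds only if its advantage holds across the sera, and then measure its circulation time in vivo, where clearance also counts.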